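Mass spectrometry is used to list the proteins in basement membranes, the thin sheets that support tissues. Dissolving them with collagenase ought to hide collagen IV, yet it remains prominent, probably because its end domains resist the enzyme.

Similarly, biochemists expect the detergent Empigen to strip indirectly bound proteins from RNA. The exon junction complex, however, locks around RNA and stays on. Both treatments leave enough to detect.

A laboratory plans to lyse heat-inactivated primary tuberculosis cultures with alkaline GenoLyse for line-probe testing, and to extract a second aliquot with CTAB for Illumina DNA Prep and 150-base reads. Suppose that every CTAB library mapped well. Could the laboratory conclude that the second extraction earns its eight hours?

It could not, because the harsher route was never tried. Here alkali is the feared treatment, and the double strands needed for tagmentation are the supposed casualty. Assuming their loss undervalues the lysate and may waste a working day.

In fact GenoLyse can match CTAB in mapping and depth, for unknown reasons. Pilot it with ten minutes at 95°C, ethanol precipitation of the cleared lysate, and clean-up with an equal volume of AMPure XP beads. Success would vouch for that reagent alone: Xpert buffer extracts fail even at high yield. Screen by PCR for a mycobacterial target of about 600 bp, which flags that failure, and then compare the libraries.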